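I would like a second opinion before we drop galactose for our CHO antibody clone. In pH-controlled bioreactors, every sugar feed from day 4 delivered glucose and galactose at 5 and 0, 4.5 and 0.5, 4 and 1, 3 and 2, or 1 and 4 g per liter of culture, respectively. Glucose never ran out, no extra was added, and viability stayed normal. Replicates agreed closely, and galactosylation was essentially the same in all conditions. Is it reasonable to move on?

Yes, move on. I would question a negative result if galactose had only been added over an undiminished glucose feed, because sugars that fail that way can work once they displace much of the glucose. Labs disagree on how general this is, so it needs checking in each clone.

Your feeds already provide that check. Total sugar stayed at 5 g/L per feed while galactose rose to 80% of it, and no top-ups disturbed the proportions. Record galactose as ineffective for this clone over that range, and turn to your next candidate.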